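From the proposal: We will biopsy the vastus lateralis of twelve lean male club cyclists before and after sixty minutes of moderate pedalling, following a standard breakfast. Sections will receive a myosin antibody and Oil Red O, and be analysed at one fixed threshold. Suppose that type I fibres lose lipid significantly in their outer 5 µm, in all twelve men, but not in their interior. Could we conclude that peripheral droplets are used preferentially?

Reviewer's comment: The argument rests on agreement among samples that all pass through the same measurement. Such agreement speaks against chance, but an error belonging to the method is repeated faithfully each time, and can be highly significant. In this design the twelve men are the repeats and the dye is what they share. It favours the fibre margin, possibly by staining membrane lipids there and losing droplets in its background. A fibre that drew on its whole store could therefore give exactly your supposed result, and you would credit the muscle with a preference that it lacks.

Depletion that looks confined to the periphery with Oil Red O can be about equal in periphery and centre with BODIPY 493/503. Please budget for restaining spare sections with BODIPY, with both biopsies from each man on one slide, or for electron microscopy. Test the region-by-time interaction directly. Without that confirmation, report only a fall in peripheral staining, state that central depletion may have been missed, and drop the claim of preferential use.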